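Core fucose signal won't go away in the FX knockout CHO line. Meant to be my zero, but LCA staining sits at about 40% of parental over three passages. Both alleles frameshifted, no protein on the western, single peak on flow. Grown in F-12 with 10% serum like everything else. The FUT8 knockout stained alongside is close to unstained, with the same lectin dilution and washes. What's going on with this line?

Your cells are most likely salvaging fucose from the serum. FX loss blocks only de novo GDP-fucose synthesis, so free fucose, including any released from serum glycoproteins in lysosomes, still feeds FUT8 through the salvage pathway. That fits a uniform, stable signal in a true null. Your clean FUT8 knockout argues against lectin background or adsorbed serum proteins.

Split the line into your usual medium, F-12 with 10% dialysed serum, and the dialysed medium plus 50 to 100 µM L-fucose. Carry the parental and FUT8 knockout lines alongside, and stain at about days 4 and 8, since existing glycans need several doublings to dilute out. If salvage is the cause, LCA will fall in dialysed serum and return towards parental with added fucose.

If it drops but levels off above the FUT8 knockout, suspect the serum glycoproteins, which dialysis leaves behind. Step the serum down or adapt the cells to a chemically defined medium, checking with the supplier that it contains no fucose. Only if the signal survives that would I look for residual FX activity from a truncated or exon-skipped product that your antibody misses.

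For now, use the FUT8 knockout as your zero for core fucose. If you need all fucosylation gone in ordinary serum, also knock out fucose kinase in the FX line.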